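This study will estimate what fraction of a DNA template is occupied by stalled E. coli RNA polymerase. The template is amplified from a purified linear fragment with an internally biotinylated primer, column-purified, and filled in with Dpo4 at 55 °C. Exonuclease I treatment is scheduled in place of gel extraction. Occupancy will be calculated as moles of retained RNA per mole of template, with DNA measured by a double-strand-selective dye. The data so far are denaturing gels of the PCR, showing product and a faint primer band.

The denominator is valid only if the measured DNA is full-length template. Adding exonuclease straight to the fill-in would put that at risk. At 37 °C, residual primers can anneal through short matches, and Dpo4 can extend them before they are digested. The resulting dimers resist Exonuclease I, may survive a column, and bind the dye. We would then overestimate template and underestimate occupancy.

Each batch will therefore be handled as follows.

1. We will assess the PCR product by denaturing PAGE with SYBR Gold, since the first column may leave primers behind. Only batches with undetectable primer may be digested directly. The present batch does not qualify.
2. All other batches, including unchecked ones, will be column-purified immediately after the 55 °C incubation. This is the decisive step, because it removes the polymerases and dNTPs. Brief heating cannot replace it, as Dpo4 is thermostable.
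3. We will bring the eluate to 1X ThermoPol buffer to supply magnesium and reserve an aliquot.
4. Each 100 µl of cooled sample will receive 0.5 µl of Thermolabile Exonuclease I for 4 minutes at 37 °C.
5. Samples will wait on ice until the block reaches 80 °C, then be heated for 1 minute.
6. A final column, washed twice, will be eluted in 10 mM Tris-HCl, pH 8.0.
7. We will compare the reserved aliquot and final material on native and denaturing gels.

A batch enters the occupancy analysis only if it shows full-length template without primers or new short products. A new band between primer and template will prompt gel purification or a fresh preparation, because further digestion is unlikely to help.

These gel checks are required because the precaution rests on qualitative observations from one laboratory, with no established safe primer level. Any batch amplified from plasmid will be gel-extracted, since Exonuclease I leaves plasmid intact.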